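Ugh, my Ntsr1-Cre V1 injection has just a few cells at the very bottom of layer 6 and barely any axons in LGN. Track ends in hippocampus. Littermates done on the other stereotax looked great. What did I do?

You almost certainly went too deep. Hippocampus sits just under the white matter beneath V1, so most of the virus landed where there was little Cre to switch it on, and a bit came back up the track to catch the bottom of layer 6. So few cells would give you barely any LGN axons. With good littermates, the virus and the line are fine, and the suspect is how depth got set on that rig.

Most likely the zero differed. If your coordinate is meant from the skull and you zeroed on the pia, you gain roughly 0.2 to 0.3 mm, which is enough to miss layer 6. Zeroing with the tip already dimpling the brain, or hidden under saline, can also throw it off. Next is a fault on the frame, such as a misread vernier, a miscalibrated readout or a slipping holder. Last is head tilt, which matters a lot this far back if you took your depth zero at bregma.

Ask whoever used the other frame exactly where they zeroed, then drive your arm a nominal 5 mm against calipers and check that nothing slides. Compare your track with a good littermate's too. The right spot but too deep suggests zero or scale, while a displaced or slanted track suggests leveling or an arm that isn't vertical.

Next time, level bregma and lambda to within 0.05 mm, zero on the pia at the injection site, and go about 0.75 to 0.85 mm down, or use the littermates' depth with their reference. Nick the dura if it dimples, inject at around 30 to 50 nl per minute, and wait five to ten minutes before withdrawing. A dye injection in a spare cadaver will confirm the depth the same day. If it's still off, use the other frame until yours is serviced.

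I'd exclude this mouse from the projection analysis and check any others done on that rig.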